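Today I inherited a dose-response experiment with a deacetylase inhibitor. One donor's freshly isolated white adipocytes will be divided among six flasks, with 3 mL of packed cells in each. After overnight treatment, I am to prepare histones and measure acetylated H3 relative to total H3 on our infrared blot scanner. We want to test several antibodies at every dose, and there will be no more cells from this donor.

With portions this small, I cannot afford a nuclear preparation, which could sacrifice over half my histone. Adipocytes contain little besides fat, so I will Dounce them whole in 0.33 M sulfuric acid, then remove the oil after 10 minutes at 250 × g. Pellet and liquid stay together for 2 hours of rotation at 4°C. I will then clarify cold at 100,000 × g for an hour and precipitate with 25% trichloroacetic acid. Recovery at this scale is uncertain, so I will first blot a practice extract against equally many whole cells.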